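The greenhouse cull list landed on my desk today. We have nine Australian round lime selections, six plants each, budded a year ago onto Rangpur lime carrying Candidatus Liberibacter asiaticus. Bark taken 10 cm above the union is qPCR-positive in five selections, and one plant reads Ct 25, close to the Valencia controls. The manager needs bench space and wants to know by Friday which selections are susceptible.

I cannot name any from bark alone. These stems sit on infected rootstocks, which probably supply bacteria that qPCR detects alive or dead. Sampling higher will not settle it, since resistant scions can have positive tips, and even Ct 25 proves little.

I will mark the five unresolved, test leaves repeatedly, and graft their apical budwood onto healthy sweet orange, testing recipients at 12 and 24 months. Last, I will cut back to 5 cm above the union and test regrowth after 30 days. Only reproducible leaf infection or transmission comparable to Valencia will justify culling.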